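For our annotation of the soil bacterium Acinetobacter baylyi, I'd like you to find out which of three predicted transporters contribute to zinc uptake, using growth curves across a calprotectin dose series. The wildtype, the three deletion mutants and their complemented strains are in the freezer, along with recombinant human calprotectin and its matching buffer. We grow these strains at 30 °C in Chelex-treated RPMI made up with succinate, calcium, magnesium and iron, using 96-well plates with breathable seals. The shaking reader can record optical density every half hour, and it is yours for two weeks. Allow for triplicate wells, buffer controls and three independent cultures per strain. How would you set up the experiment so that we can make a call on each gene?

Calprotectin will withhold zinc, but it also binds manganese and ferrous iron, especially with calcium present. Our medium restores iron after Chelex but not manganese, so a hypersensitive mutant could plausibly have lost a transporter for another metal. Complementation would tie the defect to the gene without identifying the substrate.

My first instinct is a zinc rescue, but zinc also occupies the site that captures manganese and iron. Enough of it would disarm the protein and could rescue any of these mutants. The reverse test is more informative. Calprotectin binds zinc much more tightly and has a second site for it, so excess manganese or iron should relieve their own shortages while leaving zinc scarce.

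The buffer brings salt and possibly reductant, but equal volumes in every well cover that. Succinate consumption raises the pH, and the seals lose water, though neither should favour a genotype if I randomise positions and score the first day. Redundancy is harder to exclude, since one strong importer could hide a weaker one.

A false negative could also arise if something other than zinc stopped the wildtype. With no manganese restored, calprotectin may starve every strain of it equally, leaving no discriminating dose to follow up. Manganese therefore belongs in the main series.

I would add 25 µM manganese chloride and no zinc, then use six doses from 0 to 400 µg/mL. The top dose is about 17 µM heterodimer, each binding one manganese, so some remains free. The benefit has not been consistent across labs, so I would spend three days checking tolerance, dose range and strain separation with and without the supplement.

Seven strains in triplicate fill two plates per independent culture, making six daily runs at 30 °C. The remaining days would test zinc add-back in the same medium. After normalising each curve to its own buffer control, I would annotate a likely zinc importer where deletion increases sensitivity despite ample manganese, and both zinc and complementation reverse it. Other genes would be recorded as having no detected contribution.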